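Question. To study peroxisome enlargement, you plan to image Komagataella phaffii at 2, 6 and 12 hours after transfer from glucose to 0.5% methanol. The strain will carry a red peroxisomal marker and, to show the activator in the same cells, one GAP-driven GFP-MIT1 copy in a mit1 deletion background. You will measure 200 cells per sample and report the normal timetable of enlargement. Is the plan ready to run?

Model answer. The plan times an induced process in cells whose regulator is no longer inducible. A promoter considered strong during ordinary growth can supply much less than a native promoter at full induction, leaving everything downstream short of activation.

Here, native MIT1 expression would climb on methanol, whereas GAP output can fall. Mit1's targets include alcohol oxidase and dihydroxyacetone synthase, major contents of the peroxisome. Enlargement may therefore lag, and the reported timetable would describe an impaired strain.

The plan is not ready. One GAP-driven copy does not adequately replace native MIT1: it gives weaker target expression, slower methanol growth and delayed formaldehyde clearance. Two copies restore growth, but not the normal response to methanol concentration, so a study of normal induction should express the fusion from the MIT1 promoter. If GAP must stay, compare one, two and possibly three verified copies with that native-promoter strain. Measure MIT1, AOX1 and DAS transcripts before transfer and hourly for four hours, then choose the lowest dosage matching its growth and formaldehyde clearance.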